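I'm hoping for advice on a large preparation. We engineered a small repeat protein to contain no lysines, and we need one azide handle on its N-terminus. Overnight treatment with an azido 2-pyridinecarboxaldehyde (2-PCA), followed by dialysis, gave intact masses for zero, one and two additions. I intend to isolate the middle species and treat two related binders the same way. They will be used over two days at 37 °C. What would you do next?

Hold the large preparation and compare reagents on all three binders first. Your second addition shows that something besides the terminus holds label, even without lysines. Isolating the middle species will not guarantee placement, since it may include molecules labeled only at that other site. Such adducts are sparsely documented, so I cannot predict their position or how your other binders will behave.

1. Give each binder several 2-PCAs, a triazolecarbaldehyde and an oxazoline in separate tubes. Combine 50 µM protein with 100 equivalents in phosphate at pH 7.5 and 37 °C for 23 hours.
2. Measure masses, dialyze for 24 hours at 4 °C, and measure again. Watch for peaks 18 Da above the dehydrated 2-PCA product.
3. Express the single adduct as a share of all forms, unmodified included. Wherever double adducts remain, locate the single label by digestion and tandem MS, or discard that reagent.
4. Keep promising conjugates dialyzing at 37 °C for two days to prevent reattachment. Loss is 1 − (final labeled fraction / starting labeled fraction).
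5. Pick separately for each binder by the surviving single terminal handle, then verify with your payload attached.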